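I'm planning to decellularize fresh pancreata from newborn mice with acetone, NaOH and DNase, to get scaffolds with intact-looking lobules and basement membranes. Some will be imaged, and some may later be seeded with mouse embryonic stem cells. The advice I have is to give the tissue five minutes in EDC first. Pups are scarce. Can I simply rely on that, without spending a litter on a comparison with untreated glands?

Yes, for preserving structure you can. Your tissue, age and reagents are the very ones for which the treatment is established. Left untreated, newborn mouse pancreas comes out of that procedure sunken, with gaps in its basement membranes, however mild the NaOH step seems. Crosslinked first, it keeps a native-like layout and still loses its cellular staining. The reason for the collapse remains open, but you don't need to resolve it or spend pups reproducing it.

On the day, dissolve EDC to 5 mM in 0.1 M MES at pH 4.7. With the hydrochloride, that is 9.6 mg in 10 mL. Keep the freshly dissected glands moving in this solution for 5 minutes at room temperature, then wash them in water. Above all, do this before they touch acetone. Stick to that dose and time, because more crosslinking risks holding cell-surface proteins in the scaffold.

Next give them two successive one-hour baths of acetone and a water rinse. Leave them in 10 mM NaOH until you can see through them, usually around 20 minutes, and rinse once more. Finish with 500 U of DNase I for 2 hours at 37°C. Any scaffolds meant for seeding then need three days of washing in PBS with antibiotics, followed by 4 hours in medium.

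If you do seed them, expect the stem cells to be alive at six days but mostly on the outside. Some enter the large spaces between lobules, but they do not repopulate the acinar, ductal or interstitial spaces, so don't take that as a failed preparation. Expect to lose most sulfated glycosaminoglycans as well. A later claim about stiffness or differentiation would need its own controls, since EDC has not been shown to leave either unchanged.

For the scaffolds you want now, skip the pilot and crosslink every gland you decellularize.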